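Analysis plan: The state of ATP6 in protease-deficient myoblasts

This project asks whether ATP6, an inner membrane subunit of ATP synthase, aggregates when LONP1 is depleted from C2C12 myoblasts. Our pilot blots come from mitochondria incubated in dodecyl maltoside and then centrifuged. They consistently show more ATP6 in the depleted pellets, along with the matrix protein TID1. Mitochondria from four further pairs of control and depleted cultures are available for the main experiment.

The deciding comparison will be between halves of one lysate, spun with and without prior sonication. Mild detergent can leave a membrane protein in readily dispersed material that sediments with resistant aggregates. Repeating the pilot would not separate these, and neither soluble ATP6 in controls nor insoluble TID1 settles the matter.

1. We will extract all mitochondria at 1 mg/mL in buffered saline with protease inhibitors and 1.5% dodecyl maltoside for 30 minutes on ice.
2. After reserving input, we will divide each lysate. One half will be sonicated while still in detergent, initially with eight 5-second pulses on ice, avoiding heat and foam. Sonicating the pellet afterward in denaturant cannot replace this, because the fractions have already been separated.
3. Both halves will be centrifuged at 20,000 × g for 15 minutes at 4°C, and the supernatants kept.
4. Pellets will be washed twice in PBS and mixed vigorously for an hour in their original lysate volume of buffered 8 M urea with 1% SDS.
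5. We will blot equal volumes, calculate pellet/(pellet + supernatant), and verify recovery against input. Total ATP6 will be reported separately.

The power setting must leave TID1 in depleted pellets while extracting SOD2 and VDAC. Evidence for this approach covers very few proteins, so we will check it for ATP6 by adding pulses until its insoluble share levels off with those controls intact.

If the excess in depleted samples survives sonication, we will conclude that aggregation is supported. If it is released while TID1 stays behind, we will describe ATP6 as detergent-insoluble but sonication-sensitive. Release would not establish native folding, because loose aggregates and incompletely extracted membranes could both behave that way. Both measurements will appear in the report, and samples lacking a sonicated half will support only a claim of reduced extractability.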